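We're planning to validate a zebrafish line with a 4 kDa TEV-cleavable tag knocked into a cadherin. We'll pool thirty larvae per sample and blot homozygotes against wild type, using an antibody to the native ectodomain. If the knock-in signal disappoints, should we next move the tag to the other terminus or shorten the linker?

Before rebuilding anything, consider that your two lanes will contain different molecules. When an assay responds unequally to two forms, a weaker signal needn't mean less protein.

The mouse receptor GluA2 shows that even a small tag can smear a band and make normal levels look reduced. The cause is unresolved, so for your cadherin this is only a suspicion, but you could discard a sound line over it.

Try cutting the tag off first. Make lysates free of SDS and cysteine-alkylating inhibitors, leave them unheated, and incubate both genotypes with and without TEV. Once a pilot shows complete tag removal, blot the four conditions together and judge abundance from the digested pair. A ratio that recovers to about one indicates a detection artifact. One that stays low suggests real loss, which some tags do cause, and would justify redesigning.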